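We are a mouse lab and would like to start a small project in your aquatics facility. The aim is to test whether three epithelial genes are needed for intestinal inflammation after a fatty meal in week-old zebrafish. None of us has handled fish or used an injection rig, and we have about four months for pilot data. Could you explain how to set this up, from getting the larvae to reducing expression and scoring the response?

I'd start by soaking larvae in ordinary morpholinos, which needs no injections. Mid-intestinal enterocytes take them up by pinocytosis, giving partial knockdown in that segment only. The method isn't widely tested, so keep F0 CRISPR as backup. Injected morpholinos fade too early, and stable mutants take at least six months.

1. Arrange animal approval and training immediately, since feeding larvae are regulated in many places. Ask for breeding adults with a neutrophil reporter such as mpx:GFP.
2. Check each gene for zebrafish duplicates and mid-intestinal expression, then order two independent morpholinos per gene and a control.
3. Pair adults overnight with dividers and release them in the morning. Raise 50 embryos per dish at 28.5°C.
4. Establish the challenge in untreated larvae. Start with 5% egg yolk for 4 to 6 hours at day 7, scoring at several times over 24 hours. If the response is weak, try cholesterol-enriched food.
5. Soak in 20 µM morpholino (20 nmol per ml of fish water) from day 6 through the challenge. Allow 48 hours for stable proteins.
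6. Test three clutches per gene, fed and unfed. Count mid-intestinal neutrophils blind in about 20 larvae per group, and measure il1b in pooled guts.
7. Measure knockdown in that segment, by RT-PCR for splice blockers or protein for translation blockers. Confirm hits with the second oligo and a dose series.

Check that larvae actually ate, because poor feeding looks like protection.

Negative results may reflect residual protein. For those, or genes acting elsewhere, inject 1 nl of roughly 5 µM Cas9 with three synthetic guides at the one-cell stage, using non-targeting guides in siblings. Sequence individuals, aiming for over 80% editing, and confirm with independent guides. Ask facility staff to inject, or allow a month to learn with tyr guides, where pigment loss at two days shows success.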